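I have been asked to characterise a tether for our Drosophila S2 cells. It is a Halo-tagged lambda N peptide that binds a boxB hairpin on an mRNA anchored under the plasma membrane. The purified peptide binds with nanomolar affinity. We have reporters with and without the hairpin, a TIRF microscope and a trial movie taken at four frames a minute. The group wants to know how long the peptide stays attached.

I cannot get a cellular lifetime from that affinity. Tandem PP7 coat protein also binds tightly in vitro, yet in mammalian cells it leaves its loop after three or four seconds and others replace it. Whether lambda N does this in fly cells is something I must measure. If it does, our trial movie misses most visits, and joining its spots would pass off several peptides as one.

I will use the single hairpin, about 1 nM Halo ligand and 100 ms exposures, then adjust the frame interval to a tenth of the pilot's mean dwell or less. I will fit on times with minimal gap bridging, accounting for undetectably short visits and truncated tracks. To call a loss dissociation, I need the RNA still visible, little dependence on laser power, and shorter visits on a weakened hairpin.

Recruitment gets its own movie, with 100 nM ligand and frames every 2 s for 5 min. I will start by counting mRNAs with one visit of at least 8 s, checking that cutoff against my dwell estimate and the hairpin-free control.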